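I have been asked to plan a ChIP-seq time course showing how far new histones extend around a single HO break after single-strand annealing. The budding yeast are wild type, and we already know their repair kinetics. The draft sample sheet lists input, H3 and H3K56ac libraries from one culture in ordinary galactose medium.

Those tracks would probably be flat at any depth, since sirtuins appear to strip H3K56ac before it accumulates, even with the checkpoint active. I need a parallel culture kept in 25 mM nicotinamide from before reassembly, with harvests clustered around repair because any rise will be brief. For each window, I'll divide input-normalized H3K56ac by input-normalized H3 and compare with the precut value, plotting distant uncut windows separately. The evidence for this is narrow, so my test is whether a local peak emerges only with the sirtuins inhibited.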